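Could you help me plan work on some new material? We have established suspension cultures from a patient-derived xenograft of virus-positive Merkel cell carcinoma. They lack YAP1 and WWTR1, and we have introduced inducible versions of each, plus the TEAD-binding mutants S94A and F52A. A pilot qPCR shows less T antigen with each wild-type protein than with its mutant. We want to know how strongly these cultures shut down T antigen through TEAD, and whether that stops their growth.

The most important addition is a neutral control. Both mutants can increase T antigen, so your pilot gap may combine a wild-type fall with a mutant rise. That rise has no known cause and is documented mainly in one cell line, so establish its size in your material.

1. Put inducible GFP into the same vector. Grow all five lines with and without inducer. Set replicate numbers from your pilot variance, because the expected fall of about half can miss significance by qPCR.

2. Harvest RNA near day 3, before viability declines. Assess protein, viability and EdU incorporation near day 6, using enzymatic dissociation to break up the dense wild-type clumps.

3. Verify that only the wild-type proteins induce CCN1. A mutant with unchanged CCN1 and normal growth may still alter T antigen.

4. Compute L = log2(induced/uninduced) per line. For each protein, report W = L(wild-type) − L(GFP) and M = L(mutant) − L(GFP), tested two-sided. Comparing wild-type with mutant yields W − M, which exaggerates repression whenever M is positive.

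5. Read negative W with zero or positive M as support for TEAD dependence, and report positive M as an activity of the mutant. Matching shifts suggest stress or a TEAD-independent route. Check that the blots agree with the RNA.

6. If you sequence the RNA, compare every construct with GFP, requiring perhaps a twofold change and adjusted P ≤ 0.05. Drop a wild-type hit only if the mutant moves it the same way.

7. Test the link to growth by restoring large T from a constitutive promoter, alongside an RB1-binding-defective version. Blot to confirm that levels hold. With YAP1, expect partial rescue that needs RB1 binding, with continued clumping.

WWTR1 will probably suppress growth less than YAP1. Even clear TEAD dependence will not prove direct repression, and the viral control region has no consensus TEAD motif.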